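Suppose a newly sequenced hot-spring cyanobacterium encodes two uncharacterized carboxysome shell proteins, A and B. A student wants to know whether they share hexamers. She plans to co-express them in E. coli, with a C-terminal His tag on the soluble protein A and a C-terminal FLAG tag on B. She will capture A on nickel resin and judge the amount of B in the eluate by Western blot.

**1. Would a faint B band establish poor mixing?**

No. Tag position can hide much of an association. Synechocystis CcmK3 and CcmK4 co-assemble, yet give weaker signals when tagged at the same end than with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. Other pairs work well with two C-terminal tags, so her design is a reasonable start.

**2. What should she run alongside it?**

She should co-express His-tagged and FLAG-tagged A as a positive control. For both cultures, she should examine lysate, soluble fraction and eluate by stained gel and anti-FLAG blot. She should read the bait first, since an eluate lacking A says nothing about mixing.

**3. How should the results guide her?**

If A is scarce or fragmented, she should first try moving its His tag. If A is fine but B is faint, she should try moving FLAG before concluding that they mix poorly. If A is intact and B is clear, she should keep the design, provided the B band is absent when separately expressing cells are mixed before lysis.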